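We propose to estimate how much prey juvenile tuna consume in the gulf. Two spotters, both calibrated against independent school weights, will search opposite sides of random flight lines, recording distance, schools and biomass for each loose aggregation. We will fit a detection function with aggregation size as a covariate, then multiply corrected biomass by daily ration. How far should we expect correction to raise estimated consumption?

Review. Many readers will distrust weights judged by eye, but your calibration answers them. It does not, however, fix what counts as one aggregation. Any method that fails to tell neighbours apart reports fewer of them, each containing more. Sorting neurons' responses into clusters, for instance, tends to undercount the quantities they encode, probably in part because similar clusters fuse.

Your spotters may fuse distant schools into one record while dividing those under the track. Small aggregations would then seem to vanish with range, and the model, covariate or not, would replace fish that were never lost. Expect an increase, then, but possibly a false one. A spurious detection probability of 0.8 adds 25% to biomass, and so to prey eaten.

Please commit to plotting summed schools and summed biomass by equal-width distance band before any fit. If these are flat while sightings dwindle, regrouping is the likely explanation, and you should use a strip transect over that range with no distance correction. Budget for a distance correction, preferably fitted to individual schools, only if the sums decline too, and in either case report consumption as a relative index unless you know what fraction of the tuna is at the surface and seen.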